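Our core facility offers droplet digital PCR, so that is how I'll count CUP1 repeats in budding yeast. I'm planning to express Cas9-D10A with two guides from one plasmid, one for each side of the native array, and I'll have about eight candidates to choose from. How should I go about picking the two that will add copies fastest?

**Accepted answer:** Choose by measuring pairs. Whatever instrument counts the repeats, two strong CUP1 guides can be less than additive, and a moderate or almost inactive partner can make a faster combination. Rank the singles first. Then build plasmids joining your best guide to the strongest opposite-side guide and to one or two weaker ones. Induce triplicates of the finished strain for three days, alongside single-guide and non-targeting controls. Convert the droplet results to copies gained per generation, and keep the top pair, with its exact sequences and nick positions.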